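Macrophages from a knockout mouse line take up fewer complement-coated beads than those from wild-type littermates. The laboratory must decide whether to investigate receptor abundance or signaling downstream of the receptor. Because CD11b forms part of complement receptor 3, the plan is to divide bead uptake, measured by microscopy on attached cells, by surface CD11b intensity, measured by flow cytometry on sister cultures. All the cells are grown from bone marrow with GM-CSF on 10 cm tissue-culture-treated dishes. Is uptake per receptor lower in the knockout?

Most people would put the sister dishes in Accutase at 37°C, wait for the cells to lift, and divide by whatever intensity they obtained. Tracing the origin of each number shows why this can mislead.

Uptake, U, comes from undisturbed cells bearing R receptors. Fluorescence comes from harvested cells and is proportional to sR, where s is the share of CD11b staining that survives detachment. The calculated efficiency is thus proportional to U/(sR), which gives:

Apparent knockout-to-wild-type efficiency = true relative efficiency × s(wild type)/s(knockout).

Warm Accutase pushes s below one, probably by cutting the protein. If knockout cells lose more signal, they appear to have fewer, more efficient receptors, and a signaling defect could pass for a receptor shortage. Sharing an incubator and timer does not ensure equal losses. The harvest must instead keep both values of s close to one.

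1. Wash each dish with calcium- and magnesium-free PBS.
2. Add 4 mL of room-temperature Accutase and allow ten minutes on the bench. This is the decisive step, so add no warmth or time for cells that remain stuck.
3. Move the detached cells into cold medium with 10% serum.
4. Gently scrape the many remaining cells into cold PBS, rinse, and combine everything, so that the denominator represents the whole layer.
5. Pellet at 300 × g for ten minutes, wash, and label with antibody and a viability dye.
6. For each genotype, scrape additional dishes after 15 minutes in EDTA on ice. Estimate s as Accutase intensity divided by EDTA intensity in matching live-cell gates. This check matters because evidence for preservation is sparse and antibodies may differ.
7. If s is below one by more than replicate variation, reduce the exposure or use EDTA for both genotypes. Compare viability and subset proportions too, since enzyme-free collection leaves only about 70% of cells alive and may lose some subsets.

Once the harvest passes these checks, calculate uptake per unit of CD11b and use it to guide the follow-up.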